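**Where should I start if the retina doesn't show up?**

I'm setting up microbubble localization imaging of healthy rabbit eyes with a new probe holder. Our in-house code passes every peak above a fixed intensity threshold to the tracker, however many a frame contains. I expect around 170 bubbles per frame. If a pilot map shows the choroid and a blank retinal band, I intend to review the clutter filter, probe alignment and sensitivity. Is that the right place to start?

Yes, start there. A missing retina calls for a different first step when the software limits the number of detections in each frame. PALA with a cap of 200, for example, loses rabbit retinal vessels even when fewer bubbles are expected, and then you would begin by reprocessing with only that cap removed. Your code passes along every peak above threshold regardless of the total. It is already uncapped, so there is no allowance for either clutter or real bubbles to use up.

Review the filtering first, since you can do that on saved frames, and see whether it rejects slow-moving bubbles along with the tissue. Next, make sure the holder puts the plane through the vascularized part of the retina, which in rabbits follows the medullary rays on either side of the optic disc. Then check sensitivity, including your intensity threshold, focus and contrast delivery. If all of those are sound and the band is still blank, assess whether the retina is actually perfused.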